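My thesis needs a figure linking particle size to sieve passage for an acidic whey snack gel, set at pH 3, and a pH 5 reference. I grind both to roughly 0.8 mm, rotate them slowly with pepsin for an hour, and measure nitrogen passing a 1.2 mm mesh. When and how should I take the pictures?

Take them straight after digestion, before adding any water. Sticky pH 3 fragments can tumble into clumps that the mesh retains, even when equally fine pH 5 fragments pass. Dilution hides those clumps.

Gently empty a spare tube into a dish and photograph it in its own fluid. Count pieces that move together on tilting as one object, with watershed off. Using d = 2√(area/π), report the area share above 1.2 mm. Then disperse and rephotograph. Shrinkage beyond replicate scatter suggests clumping. This pairing is unvalidated, so check it against your nitrogen results.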